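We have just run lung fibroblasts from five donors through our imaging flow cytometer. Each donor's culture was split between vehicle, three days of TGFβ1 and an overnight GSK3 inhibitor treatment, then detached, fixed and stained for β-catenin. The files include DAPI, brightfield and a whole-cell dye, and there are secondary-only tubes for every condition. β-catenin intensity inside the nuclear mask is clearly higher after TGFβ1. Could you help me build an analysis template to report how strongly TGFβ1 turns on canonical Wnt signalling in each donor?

Build the template around each cell's nuclear:cytoplasmic ratio. TGFβ can increase β-catenin across the whole fibroblast while Wnt target genes stay uninduced, and your nuclear mask will brighten in that case too. Dividing by the cytoplasmic signal cancels a proportional increase, on a cytometer just as on a microscope. An antibody against "active" β-catenin would not settle the matter, because that pool can grow along with the rest.

1. Gate on focused, intact single cells with no saturated pixels.
2. Make a nuclear mask from DAPI and a cell mask from the whole-cell dye. Subtract the first from the second to obtain the cytoplasm.
3. Export mean pixel intensity for both regions, since summed intensity depends on mask size.
4. Obtain a background for each region from the matching secondary-only tube. Leaving it in drags ratios towards one, particularly in dim cells.
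5. For every event, compute **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)**.
6. Take each sample's median, and compare TGFβ1 with vehicle, paired by donor. Show both compartment intensities alongside.
7. Check how far the GSK3 inhibitor moves the ratio. Real activation stabilises cytoplasmic protein too, and detached cells have only a thin rim of cytoplasm, so you need proof that your masks can detect enrichment. If cell size differs between treatments, repeat the calculation with a perinuclear ring.

A rise in both nuclear intensity and the ratio supports activation. If both regions brighten and the ratio holds or drops, report accumulation without nuclear enrichment.

There is no established cutoff, and weak or brief activation might be missed. Findings with TGFβ also differ between laboratories, so test your donors' cells for AXIN2 induction in matched serum before describing the pathway as on.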